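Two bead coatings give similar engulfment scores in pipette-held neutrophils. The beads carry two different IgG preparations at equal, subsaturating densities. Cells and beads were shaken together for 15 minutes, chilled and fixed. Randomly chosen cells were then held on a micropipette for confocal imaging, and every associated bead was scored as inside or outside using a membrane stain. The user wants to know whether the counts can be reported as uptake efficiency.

Divide the internal beads by all cell-associated beads for each coating, and compare those fractions within each donor. Micropipettes can overrate a weak opsonin when they are used to present beads to living cells, possibly because contact or handling encourages engulfment. Here, binding and uptake took place in a shaken suspension, and the cells were fixed before a pipette touched them. Holding them could not have prompted ingestion, so no replacement assay is needed. Report the similar efficiencies with their uncertainty, stating the coating density and incubation time.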